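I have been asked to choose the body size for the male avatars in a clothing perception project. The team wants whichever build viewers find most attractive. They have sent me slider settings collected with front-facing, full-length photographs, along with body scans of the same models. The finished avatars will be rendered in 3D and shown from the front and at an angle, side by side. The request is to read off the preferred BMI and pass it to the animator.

The number I have belongs to photographs, and I do not know that it holds for avatars. For men's faces, showing two 3D views raises the preferred BMI by something like a unit and a half, which can wipe out an apparent taste for slimness. Changing the viewers hardly matters by comparison. Having the same models therefore gives me little reassurance.

I cannot simply add the facial offset either. Its cause is unknown, the evidence is narrow, and bodies could behave differently.

So I will ask one group to adjust both the photographs and the avatars, with matched starting BMIs and ranges, in randomized blocks. For each viewer I will calculate the avatar mean minus the photograph mean, then average those differences. I will also compare each format with the starting BMI separately. If avatar settings centre on the midpoint, I will check that they actually cluster there.

The animator gets the optimum from the avatar display. Averaging it with the photographs would give a size that might suit neither.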